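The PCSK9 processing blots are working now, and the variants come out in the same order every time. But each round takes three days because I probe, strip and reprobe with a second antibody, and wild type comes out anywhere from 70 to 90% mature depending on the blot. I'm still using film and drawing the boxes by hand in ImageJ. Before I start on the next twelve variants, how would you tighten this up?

I'd switch to two-colour fluorescent detection. Film saturates easily, which probably explains your wild-type spread, and losing the stripping step saves a day or more.

Incubate both primaries together (different host species) on low-fluorescence PVDF, then use 680 and 800 nm secondaries at about 1:15,000. Without a fluorescence scanner, use digital chemiluminescence on parallel gels. If the second antibody is only a loading control, skip it, since mature/(mature + precursor) is measured within each lane.

Run one twofold dilution series to find a load where both bands are linear, and replace hand-drawn boxes with a saved ImageJ template and fixed background subtraction.

Put wild type and a processing-defective variant on every gel, keep harvest times constant, and report three independent transfections relative to same-gel wild type.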